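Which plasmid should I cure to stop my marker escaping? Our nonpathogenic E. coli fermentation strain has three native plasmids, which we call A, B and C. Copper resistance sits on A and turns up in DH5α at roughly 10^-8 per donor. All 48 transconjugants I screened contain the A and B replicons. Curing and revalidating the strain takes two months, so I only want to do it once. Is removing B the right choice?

**Accepted answer:** Hold off until you have tried other recipients. Such infrequent escape may involve rearrangements, and DH5α could be showing you A–B fusions while hiding, say, transposition onto C. You would then cure B and still have a leak. Another recA⁻ strain can give a different answer, whereas another 48 DH5α colonies would share the same bias.

Split each of four donor cultures among counterselectable DH5α, HB101 and a non-K-12 strain. Screen 20–30 colonies from each recipient for the marker and A, B and C, without pooling the counts. If they conflict, add a recipient. Use long reads to distinguish fusions from insertions.

Next, transform every product type into one plasmid-free host and cross it into both a shared recipient and its original one. A big rise in frequency points to a rare rearrangement that spreads readily once formed. Any plasmid providing that ride is a candidate for curing. Confirm by testing A alone, with each candidate, and with its transfer-defective version.

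Not every lab sees recipient effects, so let this comparison decide. Retest the cured strain against the whole panel and state your detection limit.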